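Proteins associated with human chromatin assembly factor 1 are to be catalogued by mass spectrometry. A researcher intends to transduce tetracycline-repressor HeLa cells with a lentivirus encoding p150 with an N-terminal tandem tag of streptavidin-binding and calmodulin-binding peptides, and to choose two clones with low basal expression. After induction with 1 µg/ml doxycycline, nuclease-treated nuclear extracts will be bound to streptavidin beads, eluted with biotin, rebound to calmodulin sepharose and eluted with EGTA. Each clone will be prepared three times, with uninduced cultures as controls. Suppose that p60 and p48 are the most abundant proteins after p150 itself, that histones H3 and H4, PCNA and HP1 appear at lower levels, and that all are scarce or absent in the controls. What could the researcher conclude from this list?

Let's imagine that the catalogue turns out to be wrong despite clean controls, and work backwards. Uninduced cultures reveal what sticks to the two resins without bait. They can't reveal anything that arrives only because the bait is there.

Our first candidate is chromatin bridging. If nuclease digestion leaves short fragments, p150 could bring down proteins that merely share the same DNA. For that to explain the list, nucleosomes would have to survive both purifications in quantity, and we would expect comparable H2A and H2B along with other abundant chromatin proteins. Instead we have H3 and H4, the cargo of CAF-1, together with PCNA and HP1, for which p150 has binding motifs. Some bridging may occur, but it is a poor explanation for this selective pattern.

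Our second candidate is the induced bait itself. Excess p150 could recruit partners it rarely meets, exchange them after lysis, or attract proteins through its tag. But free or misfolded bait would tend to bring chaperones, whereas our leading proteins are p60 and p48, the other two CAF-1 subunits. We would need a remarkable coincidence for tag binding to reproduce that set. Overexpression could readily alter the proportions, so we shouldn't read stoichiometry from them, but it is unlikely to have invented these associations.

We can therefore conclude that tagged p150 assembles with p60 and p48 into CAF-1, and that H3, H4, PCNA and HP1 specifically co-purify with it. Their lower recovery fits partial occupancy or transient binding, although losses during purification and differences in detection also contribute. The list supports the expected links to histone deposition, replication and heterochromatin. It doesn't by itself show that every contact is direct, that all the partners occupy one complex, or that missing proteins never bind, but it is a sound catalogue of associated proteins.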